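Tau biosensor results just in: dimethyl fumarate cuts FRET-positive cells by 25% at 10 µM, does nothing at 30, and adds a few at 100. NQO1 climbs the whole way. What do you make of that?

I wouldn't call it an Nrf2 effect on seeding yet. NQO1 shows that the drug is activating the pathway, but FRET doesn't follow it, and a 25% dip at one dose could easily be variation in seed delivery or plate position, especially in a single run.

If it repeats, the likeliest explanation is a modest benefit overtaken by electrophile stress. At higher doses DMF depletes glutathione and modifies many other proteins, and NQO1 can keep rising in struggling cells. The other candidate is a measurement artefact, since altered reporter expression or autofluorescent dying cells can move events across the FRET gate.

Start with the files you have, comparing cell counts, scatter and donor brightness across doses. Fewer cells or shifted scatter at 30 and 100 µM would point to toxicity. If the differences vanish when you gate on matched reporter brightness, suspect expression.

Then run 1, 3, 5, 10, 20, 30 and 100 µM on three separate days, with matched DMSO, shuffled positions, a viability dye and unseeded wells at each dose. Use fresh DMF, as it hydrolyses, and one subsaturating seed mix per run.

A real window should show up at neighbouring doses too. If it does, test whether Nrf2 knockdown removes it and a non-electrophilic activator such as KI696 reproduces it. Otherwise, I'd move on.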